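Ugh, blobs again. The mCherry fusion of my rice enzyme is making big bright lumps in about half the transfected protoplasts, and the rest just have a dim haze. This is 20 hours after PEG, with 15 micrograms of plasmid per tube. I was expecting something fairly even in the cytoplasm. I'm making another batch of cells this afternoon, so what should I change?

Use less plasmid and look earlier. The likeliest cause is aggregation from overexpression, which mCherry fusions are prone to, and the dim haze may well be the cytoplasmic pattern you want.

For this afternoon, I'd set it up like this.

- Try 2, 5 and 15 micrograms, keeping cell number and PEG treatment constant and making up the DNA to 15 with empty vector.
- Include a tube with 5 micrograms of free mCherry plasmid to show what soluble protein looks like. Expect a thin rim and strands around the vacuole.
- Keep an untransfected tube to check that the haze exceeds autofluorescence.
- Image at about 6 hours if practical, and again first thing tomorrow, at 12 to 16 hours. Set the exposure on dim, round, intact cells, since settings chosen for blobs make normal signal look feeble.

If the lumps disappear at lower doses or earlier times, use those conditions. If they persist in dim cells while free mCherry stays even, suspect the fusion, and switch to monomeric GFP or move the tag to the other end. If free mCherry also looks lumpy, check cell health and shorten the PEG step to about 10 minutes.

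Should puncta survive both low expression and a different tag, check them against organelle markers and chlorophyll, because the enzyme may really be targeted or form assemblies.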